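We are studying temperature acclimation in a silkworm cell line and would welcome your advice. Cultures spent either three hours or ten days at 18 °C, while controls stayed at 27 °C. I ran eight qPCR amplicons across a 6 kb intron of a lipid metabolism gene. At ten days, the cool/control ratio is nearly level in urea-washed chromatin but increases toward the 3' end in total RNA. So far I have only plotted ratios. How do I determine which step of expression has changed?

Use the ten-day samples. The analysis needs steady state and little termination within the intron, and splicing can slow transiently during the first hours of cold.

The level chromatin ratio does not establish an initiation-only response. Washing may leave excised introns behind. If they are slowly digested from the 5' end, their surviving 3' portions can cancel the nascent gradient and conceal a splicing change. This is unlikely for typical long mammalian introns, but that does not settle the matter in insects.

1. Calibrate the amplicons against genomic DNA and plot total RNA at 27 °C by itself. This step decides the direction of your conclusion. If signal drops along the intron, lariat degradation is faster than elongation, and your rising ratio points to slower splicing. If signal grows, it points to faster splicing.

2. Obtain polymerase profiles at both temperatures. Estimate the speed change from the fold change in termination-window reads over gene-body reads. This holds only if cooling leaves termination dwell time unchanged. Slower elongation alone would tilt your total ratio downward.

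3. Model each sample as S(x) = F × [(L − x)/v + 1/ks + f × x/kd], for position x, intron length L, productive initiation F, elongation speed v, processing rate ks and lariat degradation speed kd. Set f to 1 for total RNA, and give chromatin one unknown f across temperatures. Fit both ratio curves together for f and the changes in F and ks, weighting by replicate error. Compare posteriors under several baseline rates.

4. Test retention, since it has been inferred rather than directly measured. Fit only total RNA, predict chromatin with f = 0, and look for a predicted slope that your data lack.

5. Refit with slower lariat degradation in the cool cultures, since that could also produce the rise.

6. Measure spliced/unspliced ratios and mRNA half-lives at both temperatures. Multiplying each ratio by its decay rate gives a separate splicing estimate.

If these agree, report the direction of the change and treat its size as approximate.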